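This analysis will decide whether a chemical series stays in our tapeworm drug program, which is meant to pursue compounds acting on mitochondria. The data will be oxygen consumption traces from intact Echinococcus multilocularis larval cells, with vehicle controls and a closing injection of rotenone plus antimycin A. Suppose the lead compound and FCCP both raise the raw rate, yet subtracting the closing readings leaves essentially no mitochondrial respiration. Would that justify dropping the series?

Such cells can respire while rotenone and antimycin A leave their oxygen consumption unchanged, though the evidence is thin and from one strain. A calculated zero therefore cannot eliminate the series.

We will test usual and tenfold inhibitor doses beside mammalian controls, subtracting only a lowered plateau that FCCP cannot raise. If only the controls respond, we will compare each well's rise over its pre-injection rate with vehicle. The series will advance if the lead exceeds vehicle and, at that concentration, lowers membrane potential measured with TMRE.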